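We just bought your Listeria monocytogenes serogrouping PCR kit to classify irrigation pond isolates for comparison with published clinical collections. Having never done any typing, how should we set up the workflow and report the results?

Run the kit on pure, confirmed L. monocytogenes, report the results as PCR serogroups, and plan to sequence a subset. Confirm species with a specific PCR or biochemical panel, since ponds yield many other Listeria. Keep three to five colonies per positive sample, because mixtures are common, and freeze them at −80°C in 20% glycerol.

Grow each on BHI agar overnight at 37°C and extract DNA by a Gram-positive protocol. Follow the insert for reaction volumes and cycling, including a no-template control and positives covering every band. For a gel readout, use 2% agarose and a 100 bp ladder, well away from PCR setup. Try known strains and a few isolates first. If amplification fails, dilute the template tenfold before re-extracting.

Check the insert's key against the standard Doumith scheme, in which every isolate should show the genus marker prs. Adding lmo0737 gives IIa, lmo0737 plus lmo1118 gives IIc, ORF2819 gives IIb, and ORF2819 plus ORF2110 gives IVb. IVb with lmo0737 is the recognized variant IVb-v1, although a mixed culture can mimic it. A prs-only result is group L, provided the species is confirmed. Repeat unusual patterns from a fresh single colony.

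Each serogroup covers several serotypes, so write "IVb" rather than "4b." IIb and IVb usually indicate lineage I, and IIa and IIc lineage II, but lineages III and IV occur in surface water and the PCR cannot exclude them. Some lineage III strains carry ORF2819 and look like ordinary IIb. Use MLST or genome sequencing on unusual isolates and representatives of each serogroup, or on everything if you need dependable lineage or clonal complex frequencies. For novel sequence types outside known complexes, assign lineage from a tree with references from all four lineages.

Report each isolate's pond, date, bands and serogroup, then give counts and proportions with confidence intervals, counting each serogroup once per water sample. Choose clinical collections from a similar region and period, and convert their serotypes to PCR serogroups before comparing. State your enrichment method, since it affects which strains you recover. A shared serogroup alone establishes neither virulence nor a link to illness.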